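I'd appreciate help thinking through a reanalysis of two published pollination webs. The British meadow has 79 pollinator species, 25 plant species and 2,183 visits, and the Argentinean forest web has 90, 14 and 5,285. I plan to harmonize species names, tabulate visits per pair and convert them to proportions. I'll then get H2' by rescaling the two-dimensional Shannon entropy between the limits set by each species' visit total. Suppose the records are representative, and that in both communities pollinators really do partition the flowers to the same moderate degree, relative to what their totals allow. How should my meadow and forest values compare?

I picture a pollinator moving from flower to flower. In the meadow it has up to 25 plant species to choose from, and in the forest only 14, and in either place it will often land on popular plants without having any special preference. Each visit is recorded as it happens, and converting counts to proportions preserves those choices. Could the different menus and totals still separate the scores? They would shift raw entropy, but H2' is (H2max − H2)/(H2max − H2min), with both limits calculated from each web's own species totals. That adjusts for the differences in size and evenness, and partitioning relative to those limits is just what is supposed to be equal here.

Next I think about a rare fly seen only once. It looks faithful to one plant, whatever it visits a minute later. But it contributes very little weight, and its single visit also constrains both entropy limits. The meadow averages about 1.1 visits per possible pair and the forest about 4.2, so any upward sampling bias should be somewhat greater in the meadow. To create a large gap, sparsely recorded species would have to account for much of the visitation, which is unlikely with thousands of representative records.

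I would expect the two H2' values to be approximately equal, at an intermediate position between 0 and 1, with no correction needed for the different species numbers or visit totals. Keep the original integer counts for calculating the limits, and use the proportions for the entropy itself.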